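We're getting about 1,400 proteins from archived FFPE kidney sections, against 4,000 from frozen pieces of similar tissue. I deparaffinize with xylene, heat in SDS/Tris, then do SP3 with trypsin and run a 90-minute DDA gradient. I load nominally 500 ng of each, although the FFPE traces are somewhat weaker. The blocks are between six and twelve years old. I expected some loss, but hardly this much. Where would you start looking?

I'd start with crosslink reversal and how much peptide actually reaches the column. Blocks of that age can often give 70 to 90% of the frozen protein count, and the weaker traces suggest you're injecting less than you think. If the 500 ng comes from a protein assay before SP3, measure the final digests with a fluorometric peptide assay and reinject at matched loads. If that closes most of the gap, the problem is recovery.

The likeliest underlying cause is heating too gently, which leaves protein insoluble or hard to digest. Try 2 to 4% SDS in 300 mM Tris, pH 8 to 8.5, at 95 to 99 °C for 60 to 90 minutes, sonicating before and after. The concentrated Tris helps by scavenging released formaldehyde. Use cap locks, and extract any remaining pellet again to see what you were leaving behind. If the lysate looks waxy, add another xylene wash.

Next I'd check SP3 and digestion. After reduction and alkylation, bind at 10:1 beads to protein in at least 50% ethanol, keeping volumes small, and wash three times with 80% ethanol to clear the SDS. Digest overnight with trypsin/Lys-C at about 1:25. Many more missed cleavages than in frozen tissue would point to incomplete digestion or lysines that are still blocked.

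Meanwhile, run an open search on the existing files. Look for lysine methylation (+14 Da), formaldehyde adducts (+12 and +30), formylation (+28) and oxidation (+16), and add only the common ones to your search. Expect a modest gain, as these rarely explain a loss this large.

For the next prep, compare the current and stronger extractions on adjacent sections from one newer and one older block, with a frozen control. Discard the first few exposed sections, and check an H&E for comparable cortex, medulla and fibrosis. If particular blocks stay poor, suspect prolonged or unbuffered fixation. DIA is then your best route to more depth, with block age balanced across study groups.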